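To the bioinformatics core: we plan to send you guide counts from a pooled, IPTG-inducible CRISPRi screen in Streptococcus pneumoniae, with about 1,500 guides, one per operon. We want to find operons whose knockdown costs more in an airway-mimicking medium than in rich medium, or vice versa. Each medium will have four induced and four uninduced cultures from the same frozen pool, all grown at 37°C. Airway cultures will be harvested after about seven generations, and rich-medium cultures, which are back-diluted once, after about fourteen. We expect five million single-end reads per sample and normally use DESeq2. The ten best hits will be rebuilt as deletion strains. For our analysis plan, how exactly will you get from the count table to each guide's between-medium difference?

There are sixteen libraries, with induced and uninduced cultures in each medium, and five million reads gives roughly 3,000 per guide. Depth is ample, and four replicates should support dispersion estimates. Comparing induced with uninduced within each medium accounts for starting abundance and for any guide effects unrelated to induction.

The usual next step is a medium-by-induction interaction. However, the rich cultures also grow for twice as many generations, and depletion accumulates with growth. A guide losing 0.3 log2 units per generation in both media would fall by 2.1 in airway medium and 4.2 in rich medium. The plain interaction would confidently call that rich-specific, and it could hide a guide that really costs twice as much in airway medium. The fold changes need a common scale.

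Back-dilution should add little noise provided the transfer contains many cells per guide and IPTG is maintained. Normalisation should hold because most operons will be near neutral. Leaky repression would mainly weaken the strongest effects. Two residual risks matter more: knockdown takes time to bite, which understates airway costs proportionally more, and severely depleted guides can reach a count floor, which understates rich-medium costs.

Can any single factor supply that scale? Lag and floors act differently on weak and strong knockdowns, so the relationship between the screens may bend. Replicates would share the bend, making it look significant. Its direction and size cannot be predicted here, but plotting one medium's fold changes against the other's will show it. If most operons cost the same in both media, the library itself can provide the calibration.

We will use DESeq2 to estimate each guide's induced-versus-uninduced log2 fold change within each medium, then fit a robust LOESS curve of airway against rich values across all guides. Each guide's between-medium difference will be its airway value minus the curve's prediction, with negative values meaning greater airway cost. We will divide these residuals by their local spread, obtain uncertainty by resampling cultures and refitting, and rank consistent departures.

Before choosing ten deletions, we will set aside guides at the count floor in both media and confirm that ribosomal operons mostly sit near zero. I am fairly confident in this for individual operons, although a real shift shared by most strongly depleted guides would be absorbed into the curve.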